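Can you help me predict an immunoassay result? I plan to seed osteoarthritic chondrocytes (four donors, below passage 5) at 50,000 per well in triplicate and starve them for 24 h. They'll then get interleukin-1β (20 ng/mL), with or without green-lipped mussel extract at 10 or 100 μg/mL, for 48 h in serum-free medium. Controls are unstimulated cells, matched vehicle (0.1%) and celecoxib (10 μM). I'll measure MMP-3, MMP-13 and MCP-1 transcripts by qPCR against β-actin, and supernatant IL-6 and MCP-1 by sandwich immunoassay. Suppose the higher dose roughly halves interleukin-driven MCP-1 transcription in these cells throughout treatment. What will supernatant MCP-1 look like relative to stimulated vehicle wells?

Supernatant MCP-1 should fall roughly in step with its transcription. Chondrocytes secrete it as they make it, with little stored, and it accumulates in the medium, so halving production throughout the 48 hours should about halve the final concentration.

Could the extract also be killing cells, particularly without serum? That would push the protein lower still, but it would take substantial cell loss to shift the prediction, and nothing you describe points to that. The vehicle is low and matched, and all wells share the starvation. Cell loss alone also wouldn't produce the halving you specify, because transcripts measured against β-actin reflect expression in the cells that remain.

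So expect the 100 μg/mL wells to contain about half as much MCP-1 as stimulated vehicle wells, perhaps slightly more because basal secretion continues, and still clearly more than unstimulated wells. Absolute concentrations will vary between donors, so express each against its own vehicle control, with supernatants diluted into the assay's range.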